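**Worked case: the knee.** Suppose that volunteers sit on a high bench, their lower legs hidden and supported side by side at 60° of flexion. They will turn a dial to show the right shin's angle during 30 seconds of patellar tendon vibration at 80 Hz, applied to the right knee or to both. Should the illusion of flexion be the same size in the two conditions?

The method treats one member of an aligned pair as an independent sensor while its partner is also being stimulated. Yet a nervous system may locate a limb partly by how its signals differ from those opposite. Any such contribution shrinks when both sides receive the same stimulus.

The shins are aligned here, and both quadriceps will signal stretch. If those signals are compared, vibrating both knees should give the smaller illusion, and using that value would understate the right knee's response.

For legs, this is only a suspicion. It comes from the elbow, where pointing to one hidden forearm fails to isolate it: vibrating the other biceps too reduces the extension illusion by about a fifth when the forearms are parallel, probably through such a comparison. Turning the other forearm outward largely removes the influence.

Neither that size nor that remedy can be assumed for knees. Pilot left vibration on and off, both with the legs aligned and with the left thigh swung comfortably outward, keeping knee angles fixed. Always vibrate the right knee, and randomise at least three repeats per condition. Subtract the two-knee illusion from the one-knee illusion in each posture. If legs behave like arms, the difference should be larger when they are aligned.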